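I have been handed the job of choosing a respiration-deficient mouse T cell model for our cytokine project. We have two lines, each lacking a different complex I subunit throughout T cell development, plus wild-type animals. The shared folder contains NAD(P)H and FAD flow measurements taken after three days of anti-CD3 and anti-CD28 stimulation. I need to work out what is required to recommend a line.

Picking the lowest FAD/(NAD(P)H+FAD) would be most people's first move, since acute inhibition builds up NADH. But these defects are longstanding. In activated B cells, faulty mitochondrial DNA replication can hold NAD(P)H near resting values and raise the ratio instead. Labs report differing outcomes, so I must test the direction in T cells.

I'll compare resting and stimulated cells from every line after 45–60 minutes with or without glucose. Then I'll add about 10 µM oligomycin, look for NAD(P)H failing to climb, and confirm my choice by oxygen uptake.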